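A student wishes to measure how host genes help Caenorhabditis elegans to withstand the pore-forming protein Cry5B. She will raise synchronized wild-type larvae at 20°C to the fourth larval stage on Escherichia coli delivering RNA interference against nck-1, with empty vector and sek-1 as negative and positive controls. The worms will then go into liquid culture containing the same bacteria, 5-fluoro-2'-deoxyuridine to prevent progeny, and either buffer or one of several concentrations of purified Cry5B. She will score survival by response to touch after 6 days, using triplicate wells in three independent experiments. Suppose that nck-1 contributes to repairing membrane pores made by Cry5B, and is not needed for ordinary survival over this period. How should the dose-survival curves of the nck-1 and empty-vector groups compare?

Besides preventing progeny, FUdR inhibits thymidylate synthesis and can alter stress resistance, so it might interact with nck-1 knockdown. To create a false difference, however, it would have to sensitize those worms selectively to Cry5B while leaving their survival in buffer intact. Both groups receive it at the fourth larval stage, when somatic divisions are nearly complete, and pore repair in intestinal cells depends on membrane trafficking and the cytoskeleton, with little need for DNA synthesis. A shared shift in sensitivity is much more plausible than one that creates or erases the difference.

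The bacteria serve as food as well as delivering RNA interference, and they could adsorb or degrade some Cry5B. Both groups receive the same host strain, so this should affect absolute potency similarly, while continued feeding helps maintain the knockdown. Six days in liquid adds some stress, but the buffer wells measure its effect, and nck-1 is not needed for ordinary survival over this period.

The nck-1 curve should therefore lie to the left of the empty-vector curve, with a lower LC50. Both groups should survive well in buffer, separate most clearly at intermediate concentrations, where repair determines whether a worm lives, and converge towards zero survival if the highest doses overwhelm repair. The sek-1 control should also shift left. The size of the nck-1 shift cannot be predicted from the information given, but the design should reveal it as planned.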